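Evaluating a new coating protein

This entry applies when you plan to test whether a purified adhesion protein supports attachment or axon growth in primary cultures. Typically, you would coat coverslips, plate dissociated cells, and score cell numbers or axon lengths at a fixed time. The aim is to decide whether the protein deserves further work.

Check your blanks and dose response before declaring a protein inactive, since outcomes vary among labs.

1. Include bare glass and underlayer alone. In sparse chick sensory cultures, bare glass equals coatings of the adhesion protein ALCAM for axon length, although ALCAM supports growth on nonstick backgrounds.
2. Add laminin to show that the cells can respond.
3. Titrate well below 1 µg/mL, in case higher doses saturate attachment.
4. If blanks equal or outperform your protein and dose barely matters, confirm binding. Then try tethering it on a nonstick surface that stays empty without protein, so that any growth stands out.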